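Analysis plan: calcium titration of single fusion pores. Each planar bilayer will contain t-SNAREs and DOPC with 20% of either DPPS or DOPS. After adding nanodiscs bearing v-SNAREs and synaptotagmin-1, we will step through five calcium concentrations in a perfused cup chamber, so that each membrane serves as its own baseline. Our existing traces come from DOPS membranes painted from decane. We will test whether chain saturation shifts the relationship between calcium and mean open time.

Only bilayers whose lipids were delivered from water will enter this comparison. DPPS dissolves too poorly in decane for painting, and substituting DOPS would erase the variable under test. For both groups, we will combine 5 µL of 30 mM aqueous lipid with 1 µL of t-SNARE liposomes and vacuum-dry it on the aperture for an hour. We will then fill the cup, press buffer through the plug, fill the outer chamber and reseal by brushing with plain decane. The existing DOPS recordings will be repeated so that preparation cannot masquerade as saturation.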